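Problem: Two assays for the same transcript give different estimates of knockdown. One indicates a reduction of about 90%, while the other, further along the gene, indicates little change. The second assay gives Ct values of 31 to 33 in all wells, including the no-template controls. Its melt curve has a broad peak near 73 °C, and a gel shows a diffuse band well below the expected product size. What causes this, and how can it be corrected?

The second assay is almost certainly measuring primer-dimer. The primers are extending on each other to make a short, low-melting product that the dye detects. Because this needs no template, every well gives a similar Ct, which looks like no knockdown. Contamination with template would instead give a product of the expected size and melting temperature. Discard this assay's estimate.

To find out why the real product is missing, run a dilution series of a known positive template, such as a plasmid carrying the target or genomic DNA if the amplicon spans no introns. Include untreated-control cDNA and no-template wells, then act on the result:

1. If the positive template amplifies poorly or not at all, the primers are at fault, which is the likeliest outcome. Redesigning is usually quickest. Order two or three pairs with melting temperatures near 60 °C, products of 80 to 150 bp and minimal complementarity at their 3′ ends.
2. If the correct product appears at high input but dimer takes over on dilution, the conditions may be rescuable. Lower the primers to 100 to 200 nM, use a hot-start mix and try an annealing gradient from 58 to 66 °C.
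3. If dilute positive template works but control cDNA doesn't, that region is scarce in the cDNA. Check RNA integrity, reverse transcribe more RNA with random hexamers and confirm that the region is part of the expressed transcript.

Accept the corrected assay when it gives one melt peak, one band of the right size and 90 to 110% efficiency, with no-template controls blank or at least five cycles behind the weakest sample. A hydrolysis probe is a fallback, although dimers can still compete for reagents unseen.

The 90% estimate is the one to use meanwhile, provided the first assay passes the same checks and has clean no-RT controls. If two validated assays still disagree, a stable transcript fragment may remain, and measuring the protein will settle the functional knockdown.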